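How far can a trusted number travel? Gene delivery vehicles with a coat called BaEV can enter human cells through either of two receptors, but one works far better. Doses established on ordinary cells mostly reflect that one, and greatly overpredict delivery to cells lacking it.

Cholesterol researchers face something similar. With human serum, the transporter ABCA1 handles a substantial share of cholesterol export from immune cells. Expecting that share with mouse serum overstates it severalfold, possibly because mouse serum holds less of the particle that receives the cargo.

The first expectation, and possibly the second, quietly assumes an ingredient that was plentiful where it was formed.

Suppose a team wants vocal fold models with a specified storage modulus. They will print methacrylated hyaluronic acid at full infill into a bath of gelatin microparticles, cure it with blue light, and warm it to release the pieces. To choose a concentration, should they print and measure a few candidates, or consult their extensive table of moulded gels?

The table describes differently made objects, and would project their qualities onto the new ones. Its assumed ingredient is continuous gel, counterpart to the good receptor or the cargo's receiver. If bath particles get caught and melt out, the chosen recipe will be too soft.

For this ink that is a suspicion, but a relative gives grounds for it. The gelatin derivative GelMA, printed this way, can be over 16 times softer than when cast and swell twice as much, probably because of such pores. Routine corrections predict only threefold softening. That factor may not transfer either, so the team should print first. They should measure three independent batches beside castings at 37 °C, and choose the concentration from the printed values.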